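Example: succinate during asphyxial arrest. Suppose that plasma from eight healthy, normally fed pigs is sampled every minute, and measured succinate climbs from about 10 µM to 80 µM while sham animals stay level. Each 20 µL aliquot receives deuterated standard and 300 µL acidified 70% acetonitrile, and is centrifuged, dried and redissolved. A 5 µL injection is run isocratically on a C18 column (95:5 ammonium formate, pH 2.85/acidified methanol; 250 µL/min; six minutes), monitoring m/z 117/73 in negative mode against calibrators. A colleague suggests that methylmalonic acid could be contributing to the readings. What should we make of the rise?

The 117/73 transition records loss of carbon dioxide from deprotonated succinate. Methylmalonate is an isomer that gives the same transition, so only chromatography separates them. Could it matter if they co-eluted? In healthy, normally fed pigs, methylmalonate should be roughly a micromolar or less. Even with a stronger detector response, it would need to increase many times over within minutes to mimic an extra 70 µM. Large elevations accompany vitamin B12 deficiency or inherited defects, whereas oxygen deprivation rapidly builds up succinate by stalling its oxidation. Methylmalonate might add a little to the baseline, but with shams level, the rise is real succinate accumulation caused by the asphyxial arrest.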